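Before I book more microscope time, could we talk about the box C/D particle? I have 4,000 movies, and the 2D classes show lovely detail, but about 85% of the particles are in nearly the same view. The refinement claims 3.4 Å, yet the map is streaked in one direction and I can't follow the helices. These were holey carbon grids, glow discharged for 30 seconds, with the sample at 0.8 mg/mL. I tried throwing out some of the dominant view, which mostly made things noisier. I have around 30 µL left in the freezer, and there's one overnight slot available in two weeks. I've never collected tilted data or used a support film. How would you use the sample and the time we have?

I'd plan the overnight for tilted collection, and spend some sample beforehand trying for better grids. Preferred orientation explains the streaking, and tilting supplies missing views even if the sample never cooperates.

1. Run 3DFSC or cryoEF now to gauge the gap, and repick with Topaz trained on the rare views. Keep the dominant particles.
2. Thaw about 15 µL, if aliquoted. Freeze two grids as before for tilting, preferably on UltrAuFoil to reduce motion, unless you have good spares.
3. Use about 3 µL for grids with 2 nm continuous carbon, diluting to 0.05 to 0.2 mg/mL. Buy them precoated, glow discharge gently for about 10 seconds, and let the sample adsorb for 30 seconds. Graphene oxide gives less background for small particles, but takes practice.
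4. Try the remainder with about 0.005% LMNG. CHAPSO is often effective, but usually needs several times your concentration.
5. Screen beforehand if possible, or spend the first two hours comparing live 2D classes from a few hundred movies per promising condition.

If a condition gives new views, collect there, untilted or at 20 to 30 degrees. Otherwise, use 40 degrees on thin ice at your usual dose, with patch motion correction and patch CTF estimation.

Merge with your existing movies as separate optics groups, and judge success by directional resolution and traceable helices, even if the nominal resolution gets worse.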